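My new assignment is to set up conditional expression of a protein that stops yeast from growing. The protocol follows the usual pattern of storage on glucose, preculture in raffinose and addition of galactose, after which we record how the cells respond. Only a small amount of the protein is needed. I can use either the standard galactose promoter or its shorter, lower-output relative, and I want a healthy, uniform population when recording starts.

What I need most is silence during the preculture, so raffinose is where I must judge these promoters. Choosing by low output would mislead me. GALL reaches only about a fiftieth of induced GAL1, yet has the higher basal activity in raffinose. The probable reason is that Gal80 represses fully only at paired Gal4 sites, and GALL lacks one partner. A glucose test would hide this behind Mig1 repression.

My default is therefore single-copy GAL1, with a briefer pulse or a destabilized protein if the dose proves excessive.

Rankings can vary between strains, so I will check mine with verified single-copy fusions to a stable fluorescent protein, since a degron would erase faint signals. In each preculture medium, I will take steady-state fluorescence minus that of reporter-free cells, then express it as a fraction of background-corrected, fully induced GAL1. I will check speed and uniformity separately with a short-lived reporter.

Last, I will count arrested cells in the finished strain, both after raffinose and in an uninduced culture when recording ends.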